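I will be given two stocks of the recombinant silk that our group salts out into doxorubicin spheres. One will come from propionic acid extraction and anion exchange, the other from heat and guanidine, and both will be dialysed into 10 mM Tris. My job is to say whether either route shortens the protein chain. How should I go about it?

Guanidine would spoil an SDS gel, but dialysis will have removed it. I also notice that I would be comparing, in solution, proteins destined for assembly. Such comparisons can mislead, since purification can change folding and so, probably, packing. Acid-route silk can match the other by mass, be less negative when dissolved, and still form more negative spheres that carry about 1.7 times the doxorubicin.

These stocks may well differ in that way, but it only matters if I infer something about spheres. My question is whether peptide bonds were broken during purification, and no later difference in packing can change the answer.

The ordinary methods will do. I will run equal amounts in adjacent SDS-PAGE lanes, look for smaller fragments, and compare each stock's intact mass with the value calculated from its sequence.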